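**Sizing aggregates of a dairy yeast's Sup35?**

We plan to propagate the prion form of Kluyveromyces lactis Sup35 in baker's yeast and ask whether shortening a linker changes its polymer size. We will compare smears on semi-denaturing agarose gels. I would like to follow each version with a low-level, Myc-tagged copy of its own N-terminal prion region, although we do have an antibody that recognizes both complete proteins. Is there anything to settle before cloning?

**Best answer**

Settle what the two proteins do on their own. Use your existing antibody on strains with no added reporter, at equal Sup35 levels, and repeat the gel with independent cultures.

Low expression doesn't make a fragment harmless. For baker's yeast Sup35, in 74-D694 with strong [PSI+], a single matching HA-tagged fragment removes the small size increase of the 98–111 deletion. The repeat-expansion mutant R2E1 keeps its shift, so the outcome depends on the allele. Whether masking carries over to your protein and Myc is an open question.

To test your fragment, put four samples on one gel: each allele with and without it, all detected with the Sup35 antibody. It passes for sizing if the difference repeatedly keeps its direction and rough magnitude. If the reporter-free strains show no reproducible difference, this test cannot clear it.

Since you haven't cloned anything yet, tag the complete protein for each allele, and use those constructs once they reproduce your untagged comparison.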